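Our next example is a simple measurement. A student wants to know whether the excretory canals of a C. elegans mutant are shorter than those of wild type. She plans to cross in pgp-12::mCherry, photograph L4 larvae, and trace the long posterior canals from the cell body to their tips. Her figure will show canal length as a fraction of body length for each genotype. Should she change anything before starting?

Her design is sound. You will remember that existing pgp-12 reporters are also expressed in other tissues of the embryo. That matters when the promoter drives rescue or depletion to locate a gene's action, since those tissues could be responsible for the outcome. Here it only supplies a color. She is looking at L4 larvae, she recognizes the canals by their shape, and her conclusion concerns their length. Fluorescence elsewhere in an embryo cannot move the tip she traces. She should use the same pgp-12::mCherry transgene in both genotypes and start measuring.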